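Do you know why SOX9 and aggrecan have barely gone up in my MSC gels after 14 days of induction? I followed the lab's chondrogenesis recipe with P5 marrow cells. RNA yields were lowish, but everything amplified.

My best bet is weak induction, from either tired TGF-β or cells that have lost potency by P5, though I can't separate those from the qPCR alone. SOX9 often rises only a few fold even in good cultures, so flat aggrecan is the bigger concern.

Start by running COL2A1 on your existing cDNA against day 0 cells, with a cartilage or chondrocyte positive control if available. It should go from nearly undetectable to clearly expressed. Stain a spare gel with Alcian blue at pH 1 too, alongside a cell-free blank. Strong COL2A1 and stained halos around the cells would mean differentiation is under way, and I'd simply continue to day 21 or 28.

If both are weak, fix the medium first. Use a new aliquot of TGF-β1 or TGF-β3, reconstituted as directed with carrier protein, and add it at 10 ng/mL at each feed, three times weekly. Check the recipe has high-glucose DMEM, ITS+, 100 nM dexamethasone, 50 µg/mL ascorbate-2-phosphate and 40 µg/mL proline, without serum.

Next come the cells, particularly if they had become large, flat or slow growing. Go back to P2 or P3, expand with 1 to 5 ng/mL FGF-2, and seed at around 20 million/mL, since sparse cells differentiate poorly. A live/dead stain will show whether cell loss explains the low yield.

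Lowish RNA is common from gels and matters mainly if your reference genes are late or erratic. A fivefold cDNA dilution should add about 2.3 cycles, and much less suggests inhibition. In that case, homogenise in TRIzol, clean up on a column, and pool two or three gels. Normalise to two stable genes, such as RPL13A and TBP, since GAPDH can shift in 3D.

Alongside your next gels, run 250,000-cell pellets with and without fresh TGF-β, ideally including a proven donor. If only the proven donor responds, change cells, and if neither does, replace the medium components. Good pellets with poor gels usually implicate the gel or seeding density. If yours are human cells expanded serum-free and they're dying in agarose, medium that suits pellets may not be sustaining them. Including 5% defined expansion medium (such as SPE-IV) throughout induction may help, so compare day 10 live/dead with and without it.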